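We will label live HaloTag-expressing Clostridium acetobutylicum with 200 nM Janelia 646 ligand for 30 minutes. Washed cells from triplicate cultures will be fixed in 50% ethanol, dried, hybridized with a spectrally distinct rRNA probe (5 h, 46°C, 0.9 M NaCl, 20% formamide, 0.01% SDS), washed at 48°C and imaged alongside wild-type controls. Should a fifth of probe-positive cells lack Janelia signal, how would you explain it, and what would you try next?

The first thing to consider is whether the label survives hybridization. HaloTag binds its ligand covalently, so the dye stays attached even if the protein unfolds, and Janelia 646 tolerates these temperatures and solvents. Ethanol does not crosslink, so some protein could leak out, but it also precipitates protein within the thick cell wall, and 0.01% SDS is mild. Processing would have to remove nearly all the signal from one cell in five while sparing its neighbours. Some general dimming is much more plausible.

I would therefore read the dark fifth as cells that carried little label before fixation, most likely because HaloTag expression varies. C. acetobutylicum cultures mix growing, stationary and sporulating cells, which can retain detectable rRNA while containing little tag or admitting little ligand. Plasmid loss could contribute if the construct is not integrated.

Next, image an aliquot straight after live labelling, using wild type to set the threshold. I expect a similar dark fraction. Then compare early exponential with older cultures, noting cell morphology, and try roughly 1 μM ligand for an hour. Rescue by more ligand would indicate limited labelling, while persistently dark cells would point to expression. If the tag is plasmid-borne, plate with and without selection to check retention.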